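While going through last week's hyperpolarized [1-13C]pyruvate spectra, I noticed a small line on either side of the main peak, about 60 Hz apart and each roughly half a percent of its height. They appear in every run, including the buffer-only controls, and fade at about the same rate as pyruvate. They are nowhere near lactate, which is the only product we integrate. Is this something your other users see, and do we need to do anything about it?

Yes, everyone with enough signal sees these, and you don't need to do anything. They are carbon-13 satellites. About 1.1% of your labelled pyruvate also has a natural carbon-13 at C2, which splits the C1 signal into a doublet of roughly 60 Hz. Each line is therefore about 0.55% of the main peak, appears in the controls and fades along with pyruvate.

If you want confirmation, look for the matching C2 doublet near 206 ppm, provided your spectral window reaches that far.

Your lactate integrals are unaffected. If you normalize to pyruvate, including or excluding the satellites changes the result by only about 1%, so just keep the same limits between runs.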